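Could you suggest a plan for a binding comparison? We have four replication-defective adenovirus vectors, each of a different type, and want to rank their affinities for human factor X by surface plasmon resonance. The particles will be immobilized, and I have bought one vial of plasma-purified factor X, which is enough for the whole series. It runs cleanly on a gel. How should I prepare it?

Most people would thaw the vial and dilute it, trusting a shared stock to make the comparison fair. However, plasma-derived factor X can carry active factor Xa that gels miss, and this protease disturbs measurements on some adenovirus types while sparing others.

Treat the stock for all four vectors with the covalent inhibitor GGACK at 125 µM for 30 minutes on ice. Dialyze into your calcium-containing assay buffer, then remeasure the concentration. This advice rests on practical observation, and the error's size and direction are unknown. To check, compare inhibited and mock-treated protein on fresh surfaces of each vector.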